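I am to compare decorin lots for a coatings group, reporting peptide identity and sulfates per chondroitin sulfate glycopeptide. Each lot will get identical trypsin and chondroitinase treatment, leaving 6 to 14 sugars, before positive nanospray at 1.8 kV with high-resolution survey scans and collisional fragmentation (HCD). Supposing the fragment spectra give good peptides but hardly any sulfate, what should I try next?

Leftover long chains would be the usual worry, but these will be trimmed to an assignable size.

What strikes me is that I would be judging a whole measurement by its roughest stage. A weakly attached group can vanish when ions are deliberately broken and still survive their formation, probably because that takes less internal energy. Here HCD is the rough stage, so its fragments will undercount. If I blamed the polarity, I would discard usable survey scans and move to negative mode, which sequences peptides poorly.

So I will stay positive and reopen the same files. Sulfate loss in gentle nanospray appears limited, so HCD can supply the peptide and the intact precursor the count. I will subtract peptide, sugars and any adducts from the neutral precursor mass, divide by 79.9568, and require a whole-number composition within 10 ppm. Decorin should show roughly one sulfate per GalNAc near the linker. If it falls well short, I will soften the source and report existing counts as minimums.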